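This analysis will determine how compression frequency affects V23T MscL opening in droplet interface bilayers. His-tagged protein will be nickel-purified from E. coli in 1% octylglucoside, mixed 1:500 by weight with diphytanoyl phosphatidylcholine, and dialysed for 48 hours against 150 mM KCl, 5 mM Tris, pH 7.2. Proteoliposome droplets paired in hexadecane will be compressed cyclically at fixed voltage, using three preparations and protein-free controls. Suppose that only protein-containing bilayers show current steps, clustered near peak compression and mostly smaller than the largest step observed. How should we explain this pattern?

Let's start with what the amplifier sees: ionic current through any pore, plus capacitive current as the bilayer changes area. Compression deforms the droplets and raises membrane tension. With no working MscL, we would expect a smooth cyclic background and perhaps occasional ragged leaks. The protein-free controls share that motion and show no steps, so movement alone is a poor explanation.

What else arrives with the protein? Residual octylglucoside could promote leaks, but it has a high critical micelle concentration and dialyses readily, so little should survive 48 hours with buffer changes. Contaminating porins could give steps, but they tend to stay open without tension. Either would need to produce discrete events timed to compression across our preparations, which is much more naturally explained by the mechanosensitive channel we purified.

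Could detergent and an unnatural lipid have changed the channel? They can shift its threshold, kinetics and the time it spends in each state, which matters if we transfer numbers to E. coli. But MscL is well known to function after reconstitution, and it also visits subconductance states in native membranes. We don't need damaged protein to explain small steps. Filtering can clip very brief openings, so we should measure amplitudes from events with resolved plateaus.

The likeliest explanation is therefore tension-driven gating of V23T MscL, mostly into subconductance states. Tension approaches the opening threshold near peak compression, and this easily opened mutant often expands only partway before the tension relaxes. We should divide step size by voltage and compare it with the full conductance expected in 150 mM KCl, roughly 2 nS, since the largest observed step could itself be a substate or two coincident openings. We can then compare opening probability across frequencies, reporting it as behaviour in this droplet system, where frequency also affects how much tension develops.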